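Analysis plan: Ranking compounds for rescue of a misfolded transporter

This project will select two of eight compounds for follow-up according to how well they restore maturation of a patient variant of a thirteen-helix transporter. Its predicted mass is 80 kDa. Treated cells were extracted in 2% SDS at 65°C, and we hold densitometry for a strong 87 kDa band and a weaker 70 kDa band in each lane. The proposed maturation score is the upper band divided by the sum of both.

The ranking depends on band identity, so scoring will wait for a comparison of preparations. Direct SDS extraction at 65°C can shift most of a multipass protein into a distinct aggregate only about 25% above the monomer. Because hydrophobic helices bind SDS atypically, the glycosylated monomer could be the 70 kDa band. The proposed score might therefore reward aggregation.

1. We will split pellets of wild-type and variant cells, processing one half by the original method.
2. The other half will be freeze-thawed with protease inhibitors and centrifuged at 100,000 g for 30 minutes at 4°C. Membranes will be extracted overnight at 4°C in buffered saline containing 1% dodecyl maltoside and inhibitors, then centrifuged again.
3. The supernatant will stand overnight at room temperature in reducing SDS sample buffer.
4. Both halves will share a gel. This is the deciding comparison. Bands enriched by harsh treatment at the expense of lower bands will count as probable aggregates. Our size cutoff will come from these lanes, since spacing is not established across proteins. An unchanged upper band will remain a candidate modified form.
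5. Mild extract will be sampled over 0 to 2.5 hours at 37°C to confirm that suspected aggregates increase.
6. Next, mild extract denatured at 37°C will receive Endo H, PNGase F or no enzyme. The mock controls for aggregation during incubation. A shift alone will not identify a monomer, because aggregates can carry glycans.
7. Antibodies against both termini will test whether the candidate monomer is full length, with endogenous protein as a reference where available.
8. Compound treatments will be repeated with gentle preparation. Maturation will equal monomer that resists Endo H but responds to PNGase F, divided by total monomer, provided the wild type acquires such resistance.

The comparison changes detergent and temperature together, so it will not separate their effects or reveal what the aggregates contain. Existing blots will be reported with putative labels and their extraction conditions, and will not determine the selection.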